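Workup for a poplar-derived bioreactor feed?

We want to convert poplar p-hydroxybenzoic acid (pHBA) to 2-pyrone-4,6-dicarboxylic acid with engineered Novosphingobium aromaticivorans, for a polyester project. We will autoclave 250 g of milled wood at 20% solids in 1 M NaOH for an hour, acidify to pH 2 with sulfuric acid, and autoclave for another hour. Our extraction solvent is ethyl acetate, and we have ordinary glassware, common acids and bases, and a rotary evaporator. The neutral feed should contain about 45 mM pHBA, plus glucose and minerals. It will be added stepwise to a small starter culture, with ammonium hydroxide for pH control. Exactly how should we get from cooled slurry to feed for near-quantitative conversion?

Our alkaline cook will release ester-linked pHBA, but it will also strip acetyl groups from xylan. At 3 to 4% acetyl, 250 g of poplar gives roughly 200 mmol of acetic acid, against perhaps 10 to 20 mmol of pHBA. Our final feed will be only a few hundred milliliters, so whatever follows the product gets concentrated.

Simply neutralizing the liquor would leave around half-molar sodium sulfate, a heavy burden for this organism. Extraction at pH 2 solves that, since pHBA is protonated while salts and sugars stay in the water. However, much of the acetic acid will extract too. Neutralizing a hastily evaporated residue could trap several hundred millimolar acetate, risking stalled conversion. Stepwise addition is weak protection because the feed eventually makes up much of our small culture. We need to remove acetic acid while it is still volatile, along with ethyl acetate, which base would hydrolyze to more acetate.

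Lignin phenolics and furans could also carry through. Crystallizing from a little water should leave much of that material and the remaining acetic acid behind, costing only a few milligrams of pHBA per milliliter. Once purified, pHBA needs only about 45 mM sodium for neutralization, which should be harmless, and ammonium hydroxide remains suitable for reactor control.

We should filter, rinse the solids, and extract at pH 2 with three half-volumes of ethyl acetate. Evaporate to dryness, then re-evaporate from water three times to reduce the acetate risk. Dissolve in minimal boiling water, filter hot, chill and collect the crystals. Dissolve with NaOH to pH 7, adjust to an assayed 45 mM with glucose and minerals included, and filter-sterilize. Near-quantitative conversion then seems likely, though unproven.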